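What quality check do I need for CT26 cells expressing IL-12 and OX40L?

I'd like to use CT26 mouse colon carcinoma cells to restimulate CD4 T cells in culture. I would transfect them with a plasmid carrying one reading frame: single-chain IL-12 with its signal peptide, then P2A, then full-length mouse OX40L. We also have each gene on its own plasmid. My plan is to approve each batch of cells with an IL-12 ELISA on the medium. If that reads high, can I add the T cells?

Best answer: Your ELISA signal arises when ribosomes translate the first part of the frame and the cell secretes the product. P2A lets the same frame yield a second protein, but that protein still has to enter the membrane and reach the surface. The ELISA sees none of those steps.

This matters because OX40L is a type II membrane protein, with its C-terminus outside the cell, like its relative 4-1BBL. In cultured B16-F10 melanoma cells, mouse 4-1BBL placed behind IL-12 and T2A almost disappears from surface staining while IL-12 secretion stays strong. Whether OX40L behind P2A does that in CT26 is unsettled. If it does, you would approve batches that supply only the cytokine, so test the plasmid first.

1. Seed 10,000 cells per well. Transfect your construct, the two separate plasmids together, or empty vector, keeping total DNA equal at, say, 600 ng per well.
2. At 48 hours, stain intact cells for OX40L and run flow cytometry. This is the essential addition. Run your ELISA on the same wells' medium.
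3. If both products come within about twofold of the separate plasmids, keep your order and test function with the T cells.
4. If both are low, check the transfection before changing the design.
5. If only OX40L is missing, use the separate plasmids or try the reverse order. For that, put OX40L first with its membrane anchor, no added signal peptide and no stop codon. Follow it with the 2A peptide, then IL-12 with its signal peptide and the final stop.

Retest both expression and function after any reversal. For 4-1BBL in B16-F10, it restores the share of positive cells but induces roughly sixfold less interferon-gamma from spleen cells than separate plasmids do.

Order an OX40L antibody, and approve the construct on both readouts.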